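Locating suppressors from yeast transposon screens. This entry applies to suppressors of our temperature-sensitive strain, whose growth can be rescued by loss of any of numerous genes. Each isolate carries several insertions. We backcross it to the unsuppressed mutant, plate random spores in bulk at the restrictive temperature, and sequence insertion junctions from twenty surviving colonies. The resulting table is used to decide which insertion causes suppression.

The customary analysis keeps only junctions found in every colony. However, the plate also selects fresh suppressors, so a survivor may truly lack the causal insertion and wrongly eliminate it.

1. Estimate the exception rate, e. It has no established value, so plate spores from a suppressor-free cross in parallel to gauge what fraction of survivors arise anew.
2. Permit k absences, choosing the smallest k whose cumulative binomial probability exceeds 95%. At an assumed e of 0.03, accept eighteen of twenty. Insisting on twenty would lose the insertion with probability 1 − 0.97^20, nearly half.
3. Retain near misses beside perfect matches, and note shared cultures, because one early mutation can explain several absences.
4. Verify noncarriers by PCR to exclude missed junctions.
5. Cross each to a carrier and dissect tetrads. Frequent temperature-sensitive spores indicate a separate suppressor locus, which leaves the candidate intact. Uniform suppression suggests the same locus and weakens it.
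6. Disrupt the gene independently in the unsuppressed strain, since a linked bystander also cosegregates.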